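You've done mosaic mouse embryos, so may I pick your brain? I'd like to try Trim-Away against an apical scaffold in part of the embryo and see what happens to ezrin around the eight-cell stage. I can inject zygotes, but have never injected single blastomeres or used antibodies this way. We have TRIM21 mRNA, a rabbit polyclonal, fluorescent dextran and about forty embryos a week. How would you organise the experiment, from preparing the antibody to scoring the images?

Inject TRIM21 mRNA into zygotes (around 0.2 to 0.5 mg/ml), then antibody plus dextran into one two-cell blastomere, leaving its sister as a control. Practise with dextran first. If the scaffold recovers by eight cells, inject at four cells instead.

Use affinity-purified, carrier-free antibody, exchange it into PBS to remove azide, concentrate to about 1 mg/ml and spin before loading.

Split each week's embryos between specific antibody and matched rabbit IgG, over three weeks. First confirm depletion, staining with another species' antibody, since anti-rabbit secondary detects what you injected.

Fix after compaction and stain for phospho-ERM or ezrin, plus actin, using fixable dextran. Blindly score cap frequency and apical enrichment in labelled versus unlabelled cells, treating embryos as replicates. Count cells too, because delayed division can mimic failed polarisation.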